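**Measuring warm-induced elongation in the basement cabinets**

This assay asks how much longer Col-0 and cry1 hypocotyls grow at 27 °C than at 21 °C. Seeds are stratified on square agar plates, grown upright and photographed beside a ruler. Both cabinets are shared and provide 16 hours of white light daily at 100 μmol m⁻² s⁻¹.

1. Keep all plates at 21 °C for four days before warming half for four more. Under this lighting, immediate warming barely lengthens wild type, whereas pre-growth permits a very strong response.
2. If skipping pre-growth, dim to about 10 or try 8-hour days, which can work in bright light. Intensity, timing and photoperiod must suit one another.
3. Interpret cry1 by regime. In long days, its percent response should exceed wild type's with immediate bright warming, but trail it with dimming or pre-growth. Evidence is limited, so pilot both genotypes here.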